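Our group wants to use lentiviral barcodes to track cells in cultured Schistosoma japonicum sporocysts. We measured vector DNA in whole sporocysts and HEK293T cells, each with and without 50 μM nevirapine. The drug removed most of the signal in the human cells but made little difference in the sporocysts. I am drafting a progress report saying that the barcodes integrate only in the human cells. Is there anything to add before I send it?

Hold that conclusion. The human cells show that your reagents work, but they cannot show that nevirapine acts inside sporocysts. Intact S. mansoni schistosomula can retain their full provirus signal under antiretrovirals while carrying integrated vector, even when the drug requires no activation. The evidence is sparse, and your species and stage need their own test.

Set up sporocysts with active, DNase-treated vector, with and without nevirapine. Add a group given an identical dose that has spent two hours at 65°C. Assay early and late cDNA one to two days later, looking for background levels in that last group.

Next, sequence across the vector's ends. Retain junctions with at least 30 uniquely mapped parasite bases at mapping quality 30, collapse duplicates, and pool sites within 250 bases. Tally separately those bearing the integrase signature, in which the terminal CA directly meets host DNA.

If heating eliminates the signal and such junctions exist, report evidence of integration and describe the drug response separately. If either check fails, investigate leftover plasmid or unintegrated DNA.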